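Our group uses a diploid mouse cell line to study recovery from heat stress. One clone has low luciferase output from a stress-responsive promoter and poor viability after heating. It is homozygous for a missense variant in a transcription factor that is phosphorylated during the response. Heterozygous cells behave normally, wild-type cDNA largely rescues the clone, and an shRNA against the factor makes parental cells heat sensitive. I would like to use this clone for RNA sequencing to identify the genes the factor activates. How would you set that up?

Your gene list will depend on whether this clone really lacks the factor's activity. A variant that keeps repressing after the signal arrives can also be recessive and rescuable, and viability cannot readily distinguish it from depletion. Sequencing it alone could make repressed genes look as though they need the factor for basal expression.

First put your shRNA and empty vector into both the clone and the parent. Check protein depletion, then read luciferase and viability separately. Recovery of luciferase in the clone means the variant actively suppresses it. Viability may only approach the knockout level. The evidence for this behavior comes from one worm gene, so its frequency is unknown, but this test checks your own case.

Build the sequencing experiment around two independent knockouts and the parent, each heated and unheated, with the variant alongside. Targets that lose induction in knockouts reveal the positive role. Targets lower in the variant than in knockouts point to a harmful activity. To test for normal repression, ask whether knocking out the factor restores basal expression in cells lacking the upstream kinase.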